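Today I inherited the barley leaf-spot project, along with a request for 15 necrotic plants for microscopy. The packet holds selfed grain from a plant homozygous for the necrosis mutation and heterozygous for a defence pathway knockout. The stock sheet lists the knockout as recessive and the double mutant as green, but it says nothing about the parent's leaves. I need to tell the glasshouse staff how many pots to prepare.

My first thought is 28 pots, but that assumes heterozygotes become necrotic. Was the knockout ever scored for that trait in this background? Normally recessive sid2 prevents Arabidopsis atips1 lesions with one copy. Barley may differ, but the same behaviour would cut my necrotic fraction from three quarters to one quarter.

I will first compare genotyped heterozygotes with the necrotic line under matched inducing conditions. Meanwhile, I will assume p = 0.25. Requiring Np − 2√(Np(1−p)) ≥ 15 means reserving about 95 pots, with spare grain. Green plants get labelled only after PCR.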